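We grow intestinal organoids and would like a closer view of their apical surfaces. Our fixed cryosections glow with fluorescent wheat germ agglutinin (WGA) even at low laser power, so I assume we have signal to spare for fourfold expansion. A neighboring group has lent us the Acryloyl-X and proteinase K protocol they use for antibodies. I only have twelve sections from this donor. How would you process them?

Change the label before committing those sections. WGA carries few lysines for Acryloyl-X to grab, so even a brilliant stain can largely wash out under a protocol that suits antibodies.

Use biotinylated WGA, wash, and add acrylamide-modified streptavidin before casting the gel. The streptavidin becomes part of the polymer and records the lectin's position. Follow the borrowed protocol through digestion, rinse out the enzyme, stain with biotin-coupled dye, wash and expand.

Success differs among labs, and organoids need their own check. Compare both labels on spare material, including a control lacking lectin.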